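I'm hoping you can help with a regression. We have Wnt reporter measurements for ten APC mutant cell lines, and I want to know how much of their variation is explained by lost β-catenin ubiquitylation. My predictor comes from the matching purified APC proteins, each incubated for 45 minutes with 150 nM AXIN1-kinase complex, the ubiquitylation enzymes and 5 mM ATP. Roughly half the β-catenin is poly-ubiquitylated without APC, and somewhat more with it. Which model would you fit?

Remeasure the predictor before fitting anything. With half the substrate converted without APC, stimulation is capped at twofold, and noise could hide a real relationship.

Restrain GSK3 throughout the panel, references included, using approximately 5 µM CHIR-99021 at your present ATP concentration and a 30-minute endpoint. The reaction continues, but background falls preferentially, opening a window of perhaps sixfold. Confirm this provisional dose with a short titration.

Then regress reporter activity on [f(mutant) − f(no APC)]/[f(wild type) − f(no APC)], where f is the poly-ubiquitylated fraction, averaging scores from three independent repeats.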